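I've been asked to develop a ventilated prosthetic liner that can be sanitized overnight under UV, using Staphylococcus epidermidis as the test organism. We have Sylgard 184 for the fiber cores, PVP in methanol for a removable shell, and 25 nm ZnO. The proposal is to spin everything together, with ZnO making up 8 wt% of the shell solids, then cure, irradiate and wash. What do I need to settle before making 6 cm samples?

The order of steps matters most. The proposed route would give me a nearly airtight liner and send much of the ZnO out with the rinse. I couldn't catch that by imaging fibers in their shells, since they would look fine. Attaching the particles to cured, washed fibers keeps more ZnO and leaves most mats about as permeable as before.

I'll therefore spin with plain PVP, collect at 100 °C, hold that temperature for 24 hours, and rinse three times with 5 mL of ethanol. Each sample then goes into 9.1 mL of ZnO in isopropanol for two hours under 365 nm light at 5 mW/cm².

I need bacterial killing rather than dye breakdown, so 0.108 mg/mL, nominally about 4 wt%, is my starting point. I expect that to work on our organism and will check by plating. Going up to 14 wt% would cost over half the tensile strength.

I'll make the low-loading batch and compare its airflow, fully washed, with several plain mats before starting any cultures.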